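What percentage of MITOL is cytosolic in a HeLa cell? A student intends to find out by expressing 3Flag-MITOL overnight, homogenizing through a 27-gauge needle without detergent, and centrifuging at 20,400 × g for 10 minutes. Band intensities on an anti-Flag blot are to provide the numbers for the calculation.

Write the supernatant signal as S = C + U, where C was cytosolic in life and U was membrane-bound but went unpelleted. With pellet signal P, the measured share is (C + U)/(P + S). This equals the cytosolic share only if U is zero, which four transmembrane segments cannot guarantee. Here S is substantial, even with the p97 inhibitor NMS-873 in the buffer, while microscopy shows mitochondrial MITOL. The blot cannot separate C from U. Load equal cell equivalents of both fractions, report S/(P + S) as unpelleted, and require intact-cell imaging before claiming C.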